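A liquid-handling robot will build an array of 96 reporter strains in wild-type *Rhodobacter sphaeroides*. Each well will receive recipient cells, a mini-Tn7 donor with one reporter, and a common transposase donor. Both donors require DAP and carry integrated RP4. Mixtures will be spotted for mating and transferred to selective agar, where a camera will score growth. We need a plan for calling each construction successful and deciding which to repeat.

Blank positions will not be scored as faulty constructs until delivery has been shown to work. This three-strain mating can yield nothing in *R. sphaeroides* even at full scale, and small spots contain fewer recipients.

Every well will therefore include a DAP-requiring pEVS104 helper, which improves recovery even with RP4 donors. Starting volumes of recipient, transposase donor, transposon donor and helper will be in the ratio 5:1:2:2, all at OD600 3. We will also prepare a recipient constitutively expressing tnsABCD from pBBR1, grown with 25 µg/mL spectinomycin, since pre-expression substantially raises yield.

Evidence for these changes is limited, so we will pilot both recipients on the robot. Frequency is resistant CFU divided by viable recipient CFU. Multiplying it by recipients transferred gives expected colonies per position, and we will enlarge or replicate spots until that reaches at least five.

Selection will use Sistrom's medium without DAP, and blanks will be repeated. Success requires a correct junction PCR and, where pBBR1 was used, spectinomycin sensitivity after unselected growth.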